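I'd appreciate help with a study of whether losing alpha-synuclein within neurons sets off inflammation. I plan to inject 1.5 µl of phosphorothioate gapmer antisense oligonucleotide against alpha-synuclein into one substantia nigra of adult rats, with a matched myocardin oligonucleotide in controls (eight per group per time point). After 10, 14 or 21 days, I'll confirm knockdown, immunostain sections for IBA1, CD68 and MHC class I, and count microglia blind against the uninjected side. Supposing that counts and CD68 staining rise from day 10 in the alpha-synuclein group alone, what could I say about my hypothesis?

The step I'd examine is getting from a nigral injection to a claim about neurons. That reasoning suits viral knockdown, where the capsid and promoter can largely confine the effect to neurons. A phosphorothioate gapmer has no such selectivity. Microglia and astrocytes take it up readily and contain the RNase H1 it needs, so the cells you are scoring as responders will themselves have been treated.

Could losing their own alpha-synuclein activate microglia? They express far less than nigral neurons, which makes this the less likely source of a large response. However, a local signal would not need much protein to matter, and neither tissue knockdown nor your three stains would distinguish the routes.

The larger concern is that your control assumes matched chemistry means matched toxicity. Gapmers differ considerably by sequence in innate immune stimulation, protein binding and unintended RNA cleavage. A concentrated local dose could plausibly produce the whole microglial response while the myocardin oligonucleotide remains quiet. Onset by day 10 fits either explanation.

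You could say that this oligonucleotide causes microgliosis alongside alpha-synuclein knockdown. That is compatible with your hypothesis, but establishes neither that protein loss is responsible nor that the trigger is neuronal. I'd first try two further, non-overlapping gapmers at similar knockdown, ideally also testing the original in alpha-synuclein-null animals. To locate the trigger, use an AAV expressing an artificial microRNA from a neuronal promoter, confirm that glia are spared, and ask whether restoring knockdown-resistant alpha-synuclein only in neurons prevents the inflammation.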